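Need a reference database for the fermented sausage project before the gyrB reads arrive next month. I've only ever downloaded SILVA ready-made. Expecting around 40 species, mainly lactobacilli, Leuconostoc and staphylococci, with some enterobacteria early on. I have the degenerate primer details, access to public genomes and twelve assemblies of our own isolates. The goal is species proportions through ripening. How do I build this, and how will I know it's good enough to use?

Build it by extracting your amplicon from public genomes and your twelve assemblies. Allow about a week.

1. Download RefSeq genomes with NCBI Datasets, taking 10 to 50 per expected species where available, including type strains. Add close relatives and likely meat organisms such as Brochothrix and Pseudomonas, so strangers aren't forced into your 40 species.
2. Check identities against type strains with FastANI (about 95% or above), and use current lactobacillus names throughout.
3. Extract amplicons with cutadapt, searching both strands and allowing two or three mismatches per primer. Recover missing species from their annotated gyrB genes, noting mismatches that could bias proportions.
4. Extract the paralogue parE too, labelling entries by gene and species. Broad degenerate primers often amplify it in Firmicutes, and it can supply most Leuconostoc reads, so counting only gyrB can undercount them severalfold against L. sakei and enterobacteria.
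5. Trim primers, collapse duplicates within species and format for DADA2 or QIIME 2. A quick tree will expose mislabelled entries.
6. Classify against both genes together. For proportions, divide each species' gyrB plus parE reads by the sample's total for both, without halving.

To test it, classify your isolates before adding them, then repeat with held-out public genomes. I'd want every expected species represented and about 95% correct calls, reporting inseparable species as groups. On real samples, aim for over 90% of gyrB and parE reads assigned to species, and BLAST abundant leftovers to find gaps.

If there's still time, add a mock community of your isolates' DNA to the run, since it reveals primer bias that database checks cannot, and each species' parE share with your primers. Treat proportions as semiquantitative, and check a few samples against 16S.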